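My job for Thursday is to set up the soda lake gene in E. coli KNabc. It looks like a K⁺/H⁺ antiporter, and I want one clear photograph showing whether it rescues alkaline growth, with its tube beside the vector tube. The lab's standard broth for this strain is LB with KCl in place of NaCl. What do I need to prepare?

I need a fresh broth with no added KCl. At the standard 87 mM, the vector tube will turn cloudy at pH 8.0, so even a working gene would give me a picture of two cloudy tubes. At pH 8.5 I could get two clear ones and wrongly abandon it.

So I'll mix 1.0% tryptone, 0.5% yeast extract and 100 mM HEPES–Tris at pH 8.0, leaving out NaCl as well. My starters go without KCl too, at pH 7.0. When they reach OD600 1.0, I'll inoculate at 1% and take the photograph after 24 hours at 37 °C.

The rack also needs UmpAB as a positive and Halomonas alkaliphila NhaD as a sodium carrier that can't move potassium. Those two and the vector should all grow at pH 7.0, with UmpAB the only control growing at 8.0.

A clear tube for my gene wouldn't exclude antiport, particularly if it is K⁺-only, low in affinity or poorly expressed. If it turns cloudy and the controls behave, I'll confirm it in everted vesicles using sodium-free KCl.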